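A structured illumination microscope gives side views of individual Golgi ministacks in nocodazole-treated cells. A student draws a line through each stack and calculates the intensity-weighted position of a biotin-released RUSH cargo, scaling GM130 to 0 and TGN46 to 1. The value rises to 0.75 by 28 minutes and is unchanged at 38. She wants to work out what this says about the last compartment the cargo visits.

Start with how the profile forms. Every molecule contributes a blurred spot, and symmetric blur preserves its mean position. If a fraction fᵢ lies at xᵢ, the measured position is therefore

m = Σfᵢxᵢ.

Biotin release is effectively irreversible, so latecomers keep entering the cis face while earlier molecules may be collecting in the trans-Golgi network (TGN). For just these two pools, with fraction p in the TGN,

m = (1 − p) × 0 + p × 1 = p.

Her 0.75 thus fits either trans-cisternal cargo or three quarters already in the TGN. Neither more stacks nor reading blurred peaks removes the ambiguity.

Three tests follow. First, shrink the cis term by chasing for 60 minutes or longer, and see whether m approaches 1. Second, measure the fractions directly by immunogold electron microscopy during the plateau. Third, since departed molecules contribute nothing to m, immunoblot a soluble furin-site reporter. Mostly intact protein in lysate and only cleaved protein in medium support passage, although furin also acts beyond the TGN.

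Influx is the probable, unproven cause of such plateaus, and laboratories report mixed results, so check that all three tests agree in your system.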